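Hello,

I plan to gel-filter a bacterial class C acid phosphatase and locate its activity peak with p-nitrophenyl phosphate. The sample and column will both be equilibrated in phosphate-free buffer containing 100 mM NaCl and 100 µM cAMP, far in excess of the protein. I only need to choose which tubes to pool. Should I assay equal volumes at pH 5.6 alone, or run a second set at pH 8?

Hello,

Phosphate carried over from a column is the familiar nuisance, but your buffer has none.

You will be measuring an enzyme with a ligand under one condition, and a ligand's effect may change with the conditions. Indeed, cAMP can stimulate a class C phosphatase at pH 5.6 and inhibit it at pH 8, for unknown reasons, so an acidic screen can throw out a real inhibitor. That mistake requires a comparison with and without the compound, however. All your tubes contain the same cAMP concentration, so any stimulation applies throughout and leaves the peak where it is.

Use pH 5.6 alone. Incubate equal volumes for the same time, within the linear range, and stop 60 µL of each reaction in 100 µL of 3 M NaOH. Read at 405 nm against a column-buffer blank, and pool the tubes across the peak.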